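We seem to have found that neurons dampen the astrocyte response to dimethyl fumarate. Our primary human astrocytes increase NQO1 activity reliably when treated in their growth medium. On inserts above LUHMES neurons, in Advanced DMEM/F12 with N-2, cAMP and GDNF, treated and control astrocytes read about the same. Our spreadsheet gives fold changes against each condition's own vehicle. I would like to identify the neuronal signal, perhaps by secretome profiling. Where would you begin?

I would begin with the vehicle activities before normalization. You changed the medium when you added neurons, and Advanced DMEM/F12 medium can activate astrocytic Nrf2 by itself. Cells already near their ceiling show essentially no drug response, which looks like suppression once every control is set to 1. Higher vehicle activity on the inserts would favor this explanation.

To separate the possibilities, seed astrocytes on inserts at your usual density with no neurons below. Use growth medium, your LUHMES medium and Neurobasal/B-27, keeping your usual exposure time. In each, give vehicle or 40 µM dimethyl fumarate for about 30 hours. Make sure the highest NQO1 readings are within the linear range, so that an assay limit cannot imitate a biological one.

Then work out two ratios. The baseline shift is vehicle in the test medium over vehicle in growth medium. Induction is drug over vehicle in the same medium. Under a fixed ceiling, doubling the baseline roughly halves the fold induction. If LUHMES medium gives a high baseline and induction near 1, you have reproduced the effect without a neuronal signal. Because other pathways regulate NQO1, check that the elevation disappears with Nrf2 siRNA and persists with a non-targeting control.

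In that case, switch the base. Withdrawing cAMP or GDNF is unlikely to help, since the elevation occurs without them, and more inserts cannot recover a missing response. Try Neurobasal/B-27 first, bearing in mind that the evidence is slight and covers only astrocyte monocultures with 20 mM extra KCl. Standard DMEM/F12 with N-2 is a fallback whose drug responsiveness needs checking.

Once a medium keeps the baseline shift near 1 and retains induction, bring the neurons back. Confirm their differentiation, measure induction again, and base replication on that effect and its variability. Secretome profiling becomes worthwhile if neurons still blunt the response in that medium.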